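An embryologist would naturally assume that Smad6, a BMP inhibitor, shows what BMP signalling does. In sea urchins, however, a slightly generous dose also dampens responses to Nodal, probably because the two signals use similar components. The embryo changes more than BMP loss would explain.

An amyloid chemist might equally trust an inhibitor that stops protein clusters forming on fibrils. Yet it can also inactivate existing clusters of another origin, swelling the fibril route's apparent output. Each tool gives one process credit for the work of two.

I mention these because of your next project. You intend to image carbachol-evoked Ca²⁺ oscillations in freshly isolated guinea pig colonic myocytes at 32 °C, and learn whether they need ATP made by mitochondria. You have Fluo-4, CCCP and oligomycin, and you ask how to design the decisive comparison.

Oligomycin would be your trusted inhibitor, and ATP synthesis the process collecting the credit. The overlooked contributor could be reactive oxygen species (ROS). In arteries, oligomycin can raise these and suppress oscillations, looking like CCCP without sharing its mechanism. A gentler dose may not help as it does with Smad6, because synthase block itself favours ROS.

Laboratories report differing results, and for your colonic cells this is only my suspicion. Settle it by giving vehicle, oligomycin and CCCP, starting both drugs at 1 µM, with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Measure both superoxide and total ROS. If oligomycin raises ROS and only its inhibition is relieved, report an oxidative contribution, and measure ATP before assigning it whatever is left.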